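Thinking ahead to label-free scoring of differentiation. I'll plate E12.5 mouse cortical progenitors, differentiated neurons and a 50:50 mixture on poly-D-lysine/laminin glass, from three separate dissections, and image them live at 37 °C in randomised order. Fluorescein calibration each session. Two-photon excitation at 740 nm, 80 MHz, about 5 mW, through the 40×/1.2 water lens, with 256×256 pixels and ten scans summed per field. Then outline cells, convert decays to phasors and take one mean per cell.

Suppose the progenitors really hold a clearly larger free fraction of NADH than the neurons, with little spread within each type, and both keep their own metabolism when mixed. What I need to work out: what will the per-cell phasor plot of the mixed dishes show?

I start with what the detector sees. At 740 nm, the decay includes NADPH and potentially flavins as well as NADH. These could shift the points, but hiding a clear difference would require a large, opposing contribution in one cell type. With a blue emission filter around 460 nm excluding most flavin light, I think that is unlikely.

Could the mixture blur into one intermediate population? Phasors average when photons are pooled, so outlines containing both cell types would land between them. But this objective gives thin optical sections, and each cell is averaged separately, so overlapping somata or neurites should affect only a minority. Pooling each cell's pixels should also keep photon noise small. If there were no metabolic difference, I would expect one cloud, with the pure cultures overlapping too.

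Under the stated assumptions, I expect two clusters with roughly equal numbers of cells, provided survival and division preserve the plating ratio. Each should overlie its pure-culture counterpart, inside the universal semicircle along the free-to-bound NADH line. Progenitors will sit further right and generally lower, towards free NADH at about 0.4 ns (g about 0.96, s about 0.19), with neurons further left. Only the whole-dish average should fall between them.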